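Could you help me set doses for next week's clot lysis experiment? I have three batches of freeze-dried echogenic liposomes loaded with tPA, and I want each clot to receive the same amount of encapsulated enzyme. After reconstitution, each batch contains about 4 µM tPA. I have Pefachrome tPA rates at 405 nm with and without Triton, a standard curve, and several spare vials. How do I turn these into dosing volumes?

Remeasure encapsulation before calculating doses. Your small substrate can reach enclosed tPA in these liposomes, so the gain on lysis may understate the payload and inflate your volumes. PAI-1, a protein, inhibits only exposed enzyme.

1. Prepare equal-volume tubes from each batch with buffer (A), PAI-1 (B), Triton (C), or both (D).
2. Apply 0.5% Triton X-100 first, then active PAI-1 at threefold molar excess over total tPA, allowing five minutes each at room temperature.
3. Dilute 40-fold and onward in buffer with 1 mg/mL BSA. Read blank-corrected initial rates with 1 mM substrate, within the linear range.
4. Multiply each batch's active tPA concentration by B/A, its enclosed fraction. Divide your target dose by that product to get the volume.

Activity remaining in B may resemble failed inhibition, but it is your payload, provided extra PAI-1 leaves it unchanged and both D and inhibited free tPA are nearly silent. Report D/C as background.

Results differ among labs, so check C against A after correcting for Triton's effect on free tPA. If corrected C is clearly higher, use it in 1 − (A − B)/C instead of B/A.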